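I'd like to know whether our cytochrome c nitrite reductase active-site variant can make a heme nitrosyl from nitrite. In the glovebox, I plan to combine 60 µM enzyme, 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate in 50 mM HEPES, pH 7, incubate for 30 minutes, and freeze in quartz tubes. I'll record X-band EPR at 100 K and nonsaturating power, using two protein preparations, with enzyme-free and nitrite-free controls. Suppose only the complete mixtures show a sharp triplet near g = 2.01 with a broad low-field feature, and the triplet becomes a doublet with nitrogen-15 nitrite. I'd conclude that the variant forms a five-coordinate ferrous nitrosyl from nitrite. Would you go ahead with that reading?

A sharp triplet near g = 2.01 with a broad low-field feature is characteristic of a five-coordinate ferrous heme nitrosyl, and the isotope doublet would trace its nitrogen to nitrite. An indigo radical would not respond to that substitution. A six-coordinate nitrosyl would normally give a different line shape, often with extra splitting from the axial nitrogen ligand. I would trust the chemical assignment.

Next I would ask whether the limited reductant could mislead you. There are only two equivalents of dye against a large excess of nitrite, so turnover may drain it, and nitrosyl that then loses NO would not be regenerated. A variant might also form the species slowly. Both effects lower the intensity, which is a real problem when the aim is a fully occupied sample or when a missing signal is read as inability to react. Here the reading rests on a signal that is present, and partial occupancy leaves its shape and isotope splitting recognizable.

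The controls address where it comes from. The nitrite-free sample excludes a nitrosyl carried through purification, and the enzyme-free sample excludes a signal from the reagents or tubes. A second preparation makes chance contamination or a single damaged batch an unlikely explanation. Whether a five-coordinate species takes part in catalysis is a separate question, which your conclusion leaves open.

I would run the experiment as planned and, given those results, conclude that the variant forms a five-coordinate ferrous nitrosyl from nitrite.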